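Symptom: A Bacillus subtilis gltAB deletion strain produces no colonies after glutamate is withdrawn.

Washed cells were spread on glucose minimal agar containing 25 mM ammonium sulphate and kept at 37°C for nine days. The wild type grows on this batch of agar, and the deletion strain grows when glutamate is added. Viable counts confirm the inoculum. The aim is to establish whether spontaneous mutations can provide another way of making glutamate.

Recording "no bypass is accessible" would confuse a limit of the medium with a limit of the organism. Aspartase running backwards, followed by aspartate transaminase, can supply glutamate, but this route needs much more ammonium than the native one. Neither of your growth controls depends on it.

**Remedy**

1. Raise the ammonium about fivefold. This is the main correction. Prepare glucose minimal agar with 134 mM ammonium sulphate (268 mM ammonium) and 74 mM urea. Alongside it, pour standard agar, standard agar with urea, and high-ammonium agar without urea. Expect the combination to be most productive.
2. Spread about 10⁷ washed cells on each plate and incubate at 37°C for eight days or longer.
3. Pick colonies from about day three onwards, including the late ones. Add glucose to any rich storage medium, since isolates that have lost fumarase grow poorly on plain LB.
4. If the plates remain bare, increase the substrate within the wild type's tolerance before enlarging the inoculum or beginning serial evolution.
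5. Sequence the isolates. Look for loss of the aspartase repressor AnsR, and inspect read depth because late colonies can carry amplifications. Fumarase loss improves growth but is not required.
6. Reconstruct the mutations individually and together. Measure growth rates over about 0–300 mM ammonium with the wild type alongside. Growth of a finished strain on standard agar does not show that suppressors can emerge there.
7. Delete aspartase from the parent and repeat the productive selection. Loss of suppressors shows dependence on that route under those conditions.

**Limits**

Extra ammonium may also allow slight parental growth, creating more chances to mutate, but this has not been separated from better mutant growth or osmotic effects. Test the last with an osmotically matched plate. More substrate is unlikely to overcome toxicity or a different limiting step. State the tested concentrations with any negative result.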